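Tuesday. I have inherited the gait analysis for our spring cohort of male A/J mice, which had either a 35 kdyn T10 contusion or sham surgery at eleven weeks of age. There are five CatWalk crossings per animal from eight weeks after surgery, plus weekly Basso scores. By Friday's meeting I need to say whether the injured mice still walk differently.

My reflex is regularity index, but healthy A/J mice can score around 50% and already place their paws oddly, so injury could hide there. I'll make girdle support primary: 100 × time on forepaws only or hindpaws only / time analyzed. Four-paw support comes second. I'll average each animal's uninterrupted runs, test two-sided against our shams, and adjust for speed, since slow walkers keep more paws down. This ranking has thin evidence, so I'll check it against Basso scores. Unchanged gait alongside low scores would suggest an insensitive readout.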